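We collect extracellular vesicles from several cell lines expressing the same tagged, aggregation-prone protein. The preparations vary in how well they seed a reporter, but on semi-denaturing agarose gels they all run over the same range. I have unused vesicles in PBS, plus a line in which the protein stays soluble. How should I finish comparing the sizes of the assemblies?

Reporting equal sizes now would overlook small oligomers, which those gels resolve poorly and SDS may dismantle. Fix the assemblies before they meet detergent. Treat vesicles containing equal amounts of target with 0.005% glutaraldehyde at 37°C for 15 minutes, stop with Tris, and blot an SDS-PAGE gel. Compare the shares of monomer, discrete oligomers and larger material across independent preparations. Process vesicles and lysate from your soluble line too. Its vesicles may produce a smear that its lysate lacks, making them the background against which to judge your samples.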